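A marker earns the word "specific" against a limited set of alternatives, and an experiment can create new ones. I've just read how O4, used to recognise oligodendrocytes, appears on rat fat stromal cells given only the factor Sox10. They haven't fully converted, so counting O4 flatters an incomplete reprogramming cocktail.

My other example is MPP8, a subunit used to track the silencing complex HUSH along the genome. Because it also binds independently, a knockout that dislodges HUSH can leave more MPP8 at some targets. Each time, one piece is being accepted as evidence of the whole.

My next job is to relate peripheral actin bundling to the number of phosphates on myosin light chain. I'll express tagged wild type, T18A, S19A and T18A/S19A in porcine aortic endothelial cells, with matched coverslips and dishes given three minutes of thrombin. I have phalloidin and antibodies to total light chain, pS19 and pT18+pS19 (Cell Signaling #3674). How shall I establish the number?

I'm also making partial forms that could satisfy a test meant for the complete one. S19A phosphorylated at T18 alone matches the Sox10-only cell or the lone MPP8, in logic if not in mechanism. If I scored it as di-phosphorylated, I'd credit two phosphates with bundling that one can support.

What I couldn't have deduced is that the error depends on the assay. On blots, #3674 detects wild type and S19A, but not T18A or the double mutant. Yet it barely stains S19A cells, and sees only the di-phosphorylated band in native lysates. So I'll count phosphates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, probing parallel blots with all three antibodies and quantifying from the total blot. The S19A phospho-signal should run with one phosphate. I'll validate the coverslips separately, and won't read a dark S19A cell as lacking pT18.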